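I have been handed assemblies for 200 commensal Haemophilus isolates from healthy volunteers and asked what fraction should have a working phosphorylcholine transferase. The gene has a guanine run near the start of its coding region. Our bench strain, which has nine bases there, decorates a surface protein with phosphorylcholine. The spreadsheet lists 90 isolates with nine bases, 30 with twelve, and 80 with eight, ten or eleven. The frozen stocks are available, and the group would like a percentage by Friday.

Those thirty twelve-base isolates encode a different protein from our bench strain. Their frame is intact, but they carry an extra amino acid, and even one more glycine in a glycine run can abolish detectable activity. Calling them ON would rest a quarter of my positives on an assumption. The evidence for such sensitivity comes from just one enzyme, with no established mechanism, so I cannot call them OFF either.

I will give frame and function separate columns and calculate d = n − 9, where n is each isolate's tract length. Where d is zero, I predict ON, once I have checked that the rest of the gene matches. Where d is not divisible by three, I predict OFF, since these frameshifts come too early to spare the enzyme. Twelve gives d = 3, so it becomes "in frame, function unresolved", unless someone has already demonstrated activity at that length in this gene. In any binary export, those cells stay missing.

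Friday's answer is therefore a range, from ON over total to ON plus unresolved over total. If the nine-base genes all match, that is 90/200 to 120/200, or 45% to 60%.

To narrow it, I will assay the modification in several independent twelve-base isolates, with the bench strain and a frameshifted isolate as controls. These runs slip during growth, so I need to resequence the very cultures I harvest. If the product is consistently there, twelve becomes ON. If it is consistently undetectable, twelve becomes OFF.

Before believing a blank lane, I must show that the acceptor protein is present, because its expression may switch independently. I will blot denatured samples or use mass spectrometry, since nearby sugars can hide the antibody's target on whole cells. Should the twelve-base isolates disagree with each other, I will look at the other pathway genes.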